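When is a broken part a fair test of what that part does?

Consider integrase, the enzyme that pastes a jumping gene into yeast chromosomes. Abolishing the protein seems a clean way to stop the pasting. Yet its mere presence also helps DNA copies recombine, so the mutant exaggerates how much recombination is lost when only pasting fails.

Cell biologists have a matching problem with TKS5, a protein that settles on internal membranes. A mutant built to lose its grip on membrane lipids no longer settles there. The main reason, however, is that it has also lost its association with a protein in that membrane.

Two functions disappear at a stroke, and only one is held responsible.

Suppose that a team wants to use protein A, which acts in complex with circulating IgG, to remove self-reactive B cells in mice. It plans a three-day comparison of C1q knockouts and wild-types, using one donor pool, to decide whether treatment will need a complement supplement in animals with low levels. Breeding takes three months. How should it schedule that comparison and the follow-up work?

The whole timetable rests on the knockout lacking only complement activity. Its antibodies may have changed as well, an unplanned loss like integrase's second job or TKS5's protein contact. Less effective antibodies would weaken depletion and send the team off to develop a complement supplement it might never need. The antibody explanation is unproven, but added IgG can eliminate this strain's apparent defect. Whether it does so for self-reactive targets needs testing.

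The first cohort should therefore be large enough to include both genotypes given the same IgG, each with protein A and vehicle groups. A quick blood test for total IgG is no shortcut, because the mixture of subclasses matters. Schedule 1 mg of polyclonal human IgG intraperitoneally for the day before cell transfer, challenge four hours after transfer, and harvest 72 hours later. Commit to the complement work only if the strains still differ.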